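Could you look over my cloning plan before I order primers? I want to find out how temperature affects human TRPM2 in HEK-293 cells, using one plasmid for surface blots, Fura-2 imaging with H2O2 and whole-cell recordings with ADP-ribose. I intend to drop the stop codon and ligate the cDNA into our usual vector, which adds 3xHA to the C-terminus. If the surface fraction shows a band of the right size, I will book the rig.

Change the reverse primer so that it encodes one HA copy followed immediately by a stop, ahead of the cloning site. A C-terminal 3xHA nearly abolishes human TRPM2's H2O2 response and strongly reduces its ADP-ribose currents. The channel still reaches the surface, so your blot would wrongly reassure you. One copy largely restores function, although full equivalence to wild type is unproven. Before varying temperature, compare tagged, untagged and mock-transfected cells for H2O2 responses and for current density at 0.2 and 0.6 mM ADP-ribose, keeping pipette calcium matched.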